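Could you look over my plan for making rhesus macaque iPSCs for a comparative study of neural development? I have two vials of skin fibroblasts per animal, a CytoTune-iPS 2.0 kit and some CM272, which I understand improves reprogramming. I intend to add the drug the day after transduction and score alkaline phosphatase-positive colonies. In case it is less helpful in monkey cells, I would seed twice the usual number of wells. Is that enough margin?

Doubling the wells is poor protection against the risk you face. In human fibroblasts, CM272 roughly triples colony yield with inducible lentivirus and helps with episomal plasmids, but it leaves no colonies when added after transduction with your Sendai kit. Twice nothing is still nothing. The likely reason is that the drug induces an interferon response, which could block the RNA replication that keeps Sendai supplying the factors.

That failure is known in human BJ fibroblasts and primary cells. Macaque cells may or may not behave alike, so I would not stake your vials on the combination. Here is how I would proceed.

1. Expand the fibroblasts and freeze a reserve from each animal.

2. Carry out the main Sendai derivation without CM272, following your normal culture schedule.

3. If you still want the drug with Sendai, test it on a small batch first. Transduce the cells with the same vector and divide them between CM272 and vehicle, using the dose and timing you intend to use later.

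4. Around day 30, stain both sets for alkaline phosphatase and count the positive colonies. If the vehicle wells have colonies and the treated wells have few or none, the combination fails in your cells and you should drop it. If both sets are empty, get the basic derivation working before judging the drug.

5. If having CM272 matters more than keeping the kit, change the delivery system. Where integration is acceptable, the human protocol is to transduce with doxycycline-inducible lentivirus, give 200 nM CM272 for 48 hours, and then induce. To avoid integration, transfect episomal plasmids and add the drug afterwards, starting from that lentiviral dose and duration and adjusting for your cells.

Since you already own the kit, begin with untreated Sendai and commit your main cultures to that.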